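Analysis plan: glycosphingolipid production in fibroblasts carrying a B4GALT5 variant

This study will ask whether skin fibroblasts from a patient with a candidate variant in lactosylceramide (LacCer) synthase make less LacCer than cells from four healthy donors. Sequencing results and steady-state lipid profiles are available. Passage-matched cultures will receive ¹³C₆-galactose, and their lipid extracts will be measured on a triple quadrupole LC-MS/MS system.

**Medium.** All labeling will take place in regular growth DMEM containing 25 mM glucose. This choice matters most, because analysis cannot recover label that was never incorporated. Tracer dilution would argue for less glucose, but both partial and complete withdrawal reportedly reduce labeling substantially. A plausible, unproven cause is that galactose cannot replace glucose as a source of energy and lipid building blocks.

**Sampling.** We will plate approximately 100,000 cells per well in 12-well plates. On the following day, unstarved cultures will receive fresh medium supplemented with 2.5 mM tracer. Every line will be harvested at 7, 16, 24 and 38 hours. Aliquots containing 30–50 µg of protein will be extracted with internal standards.

**Acquisition.** Each labeled hexose adds 6.02 to a singly charged precursor. Alongside unlabeled ions, we will record M+6 for hexosylceramide, LacCer, GM3 and Gb3, M+12 for the last three, and M+18 for Gb3. Because UDP-galactose epimerizes to UDP-glucose, M+6 is expected to represent under a third of labeled LacCer and GM3. Amino sugar labeling should be minor and will receive low priority.

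**Endpoint.** The primary outcome will be the sum of all labeled LacCer, GM3 and Gb3 per milligram of protein, which accounts for LacCer already converted onward. The patient will be compared with the range of donors at each time.

**Quality control.** Labeled product must increase over time, with M+12 the leading labeled form of LacCer and GM3 in controls. An apparent defect will be checked independently with a one- to two-hour ³H-sphingosine pulse.

**Limitations.** The medium is workable but not a proven optimum, and the size of its advantage is unknown. Any amendment lowering glucose will require a 24-hour pilot at 0, 5 and 25 mM with 2.5 mM tracer throughout, assessing both labeled amount and labeled fraction. Restricted samples are expected to be weaker and will not be diluted beforehand. Precursor enrichment will not be measured, so we will make no claim about absolute flux.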